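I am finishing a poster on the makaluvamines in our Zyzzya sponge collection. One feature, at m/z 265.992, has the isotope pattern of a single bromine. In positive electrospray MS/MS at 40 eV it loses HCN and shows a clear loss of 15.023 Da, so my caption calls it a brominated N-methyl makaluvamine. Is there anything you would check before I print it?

Check the precursor arithmetic. Subtracting 77.9105 for bromine leaves about 188.082, the unmethylated core, whereas an N-methyl analogue would appear at 280.008. Your 15.023 loss cannot override that, because methyl-free pyrroloiminoquinones can also eject •CH₃ and CH₄, apparently through core rearrangement.

Compare the core fragments with reference spectra, allowing for bromine. If they also lack the 14.0157 Da increment, write "putatively unmethylated". This approach has limited support, so confirm that it tells makaluvamine I from its N-methyl relative, makaluvamine A, at your settings.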